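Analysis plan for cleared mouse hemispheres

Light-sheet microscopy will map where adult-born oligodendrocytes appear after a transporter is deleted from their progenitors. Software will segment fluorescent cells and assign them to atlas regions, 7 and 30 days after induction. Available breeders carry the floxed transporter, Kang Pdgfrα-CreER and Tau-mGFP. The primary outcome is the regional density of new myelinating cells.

We will substitute Rivers Pdgfrα-CreERT2 in the imaging cohort. Segmentation requires separable cells, and Kang, though specific with Rosa26-YFP, can blanket tissue with Tau-mGFP signal at either time, even following a single tamoxifen dose. As supporting evidence is slim, pilot sections will include vehicle and Cre-negative controls. Rivers labels a proportion of progenitors alongside their offspring, so classification will use PDGFRα and internodes. Its lower efficiency could hide a phenotype, so conclusions will require confirmation from EdU-positive, CC1-positive cell densities in a separate Kang cohort without Tau-mGFP.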